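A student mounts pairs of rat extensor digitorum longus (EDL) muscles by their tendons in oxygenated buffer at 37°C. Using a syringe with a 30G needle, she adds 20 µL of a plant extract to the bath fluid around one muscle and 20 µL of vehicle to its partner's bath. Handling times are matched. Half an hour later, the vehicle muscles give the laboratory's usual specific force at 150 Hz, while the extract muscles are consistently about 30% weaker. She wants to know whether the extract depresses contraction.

Writing this deficit off as injection damage would hide a real effect of the extract.

**Question 1. When can a needle explain a loss of this size?**

It can when it has been run through a small isolated muscle shortly before testing. Expect two lengthwise 30G passes through a rat EDL to cost roughly 30% of maximal force, even without fluid. That figure rests on limited evidence, so such experiments need their own needle-only control.

**Question 2. Does that apply to these muscles?**

It does not. The syringe emptied into the bath fluid, so no fibers were punctured. The vehicle muscles also reached their usual force. She needs neither a needle-only group nor a lowered expectation for her controls.

**Question 3. How should she analyze the data?**

She should make the ordinary paired comparison. For each rat, she divides the extract muscle's specific force by that of its vehicle partner, then reports the mean ratio with a confidence interval. An interval lying wholly below 1 supports the conclusion that the extract depresses contraction at this concentration.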